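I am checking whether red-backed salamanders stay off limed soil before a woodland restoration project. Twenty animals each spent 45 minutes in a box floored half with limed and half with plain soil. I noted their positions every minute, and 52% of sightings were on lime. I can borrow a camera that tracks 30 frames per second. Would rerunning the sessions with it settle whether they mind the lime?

Put the effort into longer sessions. Extra frames would describe the same 45 minutes, when a salamander may not yet have picked a resting place. An even split then, however precise, leaves strong later avoidance possible.

Photograph each box every 15 minutes for about 24 hours, using infrared in darkness. Drop sightings at the boundary, calculate each animal's percentage on lime, and compare these with 50% by a Wilcoxon signed-rank test. This timing rests on limited evidence from toads, so plot your cumulative percentages and keep recording if they still drift.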